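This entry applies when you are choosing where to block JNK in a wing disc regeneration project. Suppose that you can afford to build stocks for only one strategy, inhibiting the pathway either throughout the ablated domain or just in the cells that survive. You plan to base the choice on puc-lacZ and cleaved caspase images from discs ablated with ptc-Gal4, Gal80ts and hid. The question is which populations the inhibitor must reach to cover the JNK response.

The natural first move is to ablate overnight, let the larvae recover, and target whichever cells stain. That points to survivors alone, because a 16 h pulse with 6 h of recovery leaves little reporter in dying cells. You could then spend months building stocks that omit a population which is labeled after a shorter pulse. Do the following first.

1. Rear larvae at 18 °C, shift them to 30 °C for 6 h, and give them 6 h back at 18 °C. This is the essential sample, since it shows puc-lacZ in dying cells as well as survivors. The price is less ablation. The timings are effective, although better ones may exist.

2. Run the project's usual schedule alongside it. You need a direct comparison to see whether timing changes your list of target cells.

3. Fix another group immediately after the short pulse. Expect caspase activity with little change in the reporter. This gives you the starting point for recovery, but used alone it would miss the response.

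4. Shift larvae without hid in the same ways. They separate the effect of ablation from normal expression and the effect of warming.

5. Stain for cleaved caspase and β-galactosidase, and mark the driver domain with GFP. Labeled survivors fall within the Hid-exposed territory, so they do not justify designing stocks around a presumed signal from dying cells.

6. Record which populations are labeled on each schedule. Do not enter dim dying cells as having always been inactive. They might have lost reporter during apoptosis or might truly have little JNK activity, and neither explanation has been established.

7. Choose the strategy. If the patterns match, keep the usual schedule and target the labeled cells, noting that the evidence covers only the sampled times. If they differ, run a time course, record each pattern with its schedule, and build the stocks that reach every population that responds.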